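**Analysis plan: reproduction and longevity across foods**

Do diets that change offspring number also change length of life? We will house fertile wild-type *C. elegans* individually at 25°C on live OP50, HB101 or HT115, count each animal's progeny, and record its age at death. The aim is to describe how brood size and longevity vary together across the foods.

We prespecify generalized Wilcoxon tests against OP50, with logrank reported alongside for late effects. The other two foods lengthen mean life here by around 15%, chiefly by reducing early mortality, which Wilcoxon weights most. Logrank alone can miss the gain and make longevity appear unresponsive to diet.

For each food, we will estimate the difference from OP50 in Kaplan-Meier mean lifespan, with a 95% confidence interval. We will plot these estimates against the brood size differences and base our interpretation on the intervals, whatever the logrank P values.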